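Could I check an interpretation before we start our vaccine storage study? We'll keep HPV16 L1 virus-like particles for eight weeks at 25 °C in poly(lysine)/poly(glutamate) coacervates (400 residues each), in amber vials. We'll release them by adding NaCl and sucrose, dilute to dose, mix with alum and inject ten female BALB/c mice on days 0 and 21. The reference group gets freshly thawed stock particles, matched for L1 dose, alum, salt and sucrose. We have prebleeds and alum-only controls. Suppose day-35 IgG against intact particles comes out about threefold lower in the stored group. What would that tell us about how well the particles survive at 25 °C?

A threefold drop would fit damage to the particles, since antibodies against intact HPV16 particles depend heavily on conformational epitopes. Before reading it that way, though, consider how else your groups differ. Salt, sucrose, alum and nominal L1 dose are matched, amber vials make light damage unlikely, and your prebleeds and alum controls cover background binding. Mouse variation will blur the size of the effect, but ten per group gives you a reasonable chance of resolving threefold.

The unmatched ingredient is the coacervate. Adding salt dissolves it without removing either polymer, so only the stored group receives polylysine and polyglutamate. Chains of 400 residues associate strongly, and when you dilute towards an injectable salt concentration they may form complexes again and recapture particles. Polyglutamate may also bind the basic patches on L1 or compete for sites on aluminium hydroxide, while polylysine can alter uptake and local inflammation. Perfectly intact particles could thus give lower titres because they are masked, incompletely released or presented differently. Encapsulation and release might also damage them on the first day, regardless of storage.

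The comparison can mislead in the other direction too. The polymers could act as an adjuvant, and two injections of such an immunogenic antigen can compress large differences in effective dose. A threefold fall in IgG therefore cannot be converted into two thirds of the particles lost. As designed, it would show that the whole process yields a less immunogenic preparation, while leaving survival at 25 °C unresolved.

I am confident of that ambiguity, though polymer interference itself may turn out to be small. Before starting, add one group of ten mice given the same stock, freshly encapsulated and immediately released before each injection, with identical polymer content, dilution and time on alum. Judge storage against that group. If the stored particles match it, eight weeks cost no detectable immunogenicity at this dose, and if they fall below it, you can attribute that gap to their time in storage.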